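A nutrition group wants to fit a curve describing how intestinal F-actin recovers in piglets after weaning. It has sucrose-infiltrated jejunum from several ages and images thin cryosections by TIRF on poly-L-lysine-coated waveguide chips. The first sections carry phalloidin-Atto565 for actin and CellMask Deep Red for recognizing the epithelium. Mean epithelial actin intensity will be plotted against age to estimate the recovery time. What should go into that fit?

Begin with the excitation. The evanescent field is strongest at the chip and reaches only about 150 nm, so anything lying on the surface contributes heavily. Write the measured actin intensity as

I = A + B + D,

where A is labeled tissue actin, B is smooth background, and D is deposited label.

Ordinary background subtraction leaves A + D. When phalloidin and CellMask are combined, D takes the form of dense bright spots. It is patchy and cannot be assumed equal across ages, so it can distort the curve. Both Atto565 and Atto647N conjugates give these spots, whereas phalloidin without membrane dye does not. To remove D, therefore, break up the pair.

1. Collect consecutive sections on different chips and keep their liquids apart.
2. Wash three times for 10 minutes in PBS at 37 °C, since leftover sucrose-methylcellulose masks binding sites and lowers A.
3. Give one chip phalloidin at about 1:100 and its partner CellMask at 1:2,000, each in PBS for 15 minutes at room temperature. Wash twice for 5 minutes.
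4. Apply Sytox Green to both at 1:500 for 10 minutes, wash twice more, and mount.
5. The membrane image has its own extra term, from dye bound to the chip. Bleach it through the waveguide until off-tissue brightness plateaus, then record.
6. Match villi by their nuclei. Verify that actin follows the brush border and that the neighboring bare surface has no spots.

Now I − B estimates A, and this is the value to fit. The matched images identify the same epithelium, although they cannot establish fine colocalization.

Leave the first sections out of the fit, because D is known only qualitatively and its mechanism is unsettled. To test its origin, image phalloidin with and without CellMask at identical settings. Spots in both would point to another source.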